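When unlike things are tested at one setting, the test flatters whichever happens to work best near it.

Take the yeast Candida albicans, which injures cultured cells by growing filaments into them. Its reference strain manages this in serum-free DMEM, a medium picked for the host cells. Most vaginal isolates barely do, and seem innocuous until they are tested in another medium, RPMI.

Or take gait analysis, where stability is estimated from how fast nearly identical strides diverge. Divergence finishes early for vertical force and late for the forward position of pressure underfoot. A time window that fits the first signal cuts the second short, so the slopes describe different things.

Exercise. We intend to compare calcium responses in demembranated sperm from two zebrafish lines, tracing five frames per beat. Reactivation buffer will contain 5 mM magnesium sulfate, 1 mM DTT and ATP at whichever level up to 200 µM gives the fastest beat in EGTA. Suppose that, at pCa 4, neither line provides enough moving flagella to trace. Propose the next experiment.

Solution. One condition was allowed to decide a setting for both, which leaves the other at risk of falling outside its range. ATP stands where the medium and the time window stood. Sperm in EGTA resemble the reference yeast, while sperm in calcium resemble the underrated isolates. Declaring that these lines cannot beat in calcium would throw away the comparison we wanted.

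The parallels give no direction for the adjustment. That is a particular, unexplained property of zebrafish sperm: ATP buys speed at the expense of the number reactivated, above all at pCa 4, where 150–200 µM can leave none beating. Selecting for speed thus pushes the wrong way.

Titrate each line at 50, 100, 150 and 200 µM ATP, in EGTA and at pCa 4, with 50 µM ADP to reduce frequency variation. Tabulate frequency and percentage beating separately. Choose the level giving the most steady beating in calcium, expecting about 50 µM, and apply it to every group despite the slower beat.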